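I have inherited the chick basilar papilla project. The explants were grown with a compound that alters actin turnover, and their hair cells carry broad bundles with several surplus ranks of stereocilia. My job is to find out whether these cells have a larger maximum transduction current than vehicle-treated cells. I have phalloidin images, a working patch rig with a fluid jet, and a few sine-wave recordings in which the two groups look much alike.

Those surplus ranks bother me. A crowded bundle may move poorly, leaving rows understimulated, and turning up the jet could split it before they respond. Either way I would read low, mainly in treated cells, so the resemblance could be false.

I will raise the sine only until the current levels off, staying below drives that split pilot bundles. At that fixed amplitude I will deliver a burst, a step toward the tallest row, and an identical burst. Five cycles at 50 Hz and a 100 ms step are my starting guesses. Pilots will settle whether the second burst rides on the step or follows it, for both groups alike. I will increase the step from a quarter of peak drive until the second response stops growing.

Then I will compare R = I2/I1, the second peak-to-peak current over the first. Values above one suggest missed current. The largest reproducible response is my estimate, or my lower bound if unsaturated.

Support comes from just one mouse mutant, so I need step-free pairs to check any gain in chick. I will finish with a small stimulus and drop sweeps following damage.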